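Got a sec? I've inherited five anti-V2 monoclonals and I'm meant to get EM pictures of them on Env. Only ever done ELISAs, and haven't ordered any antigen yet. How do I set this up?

I'd do negative stain EM on Fabs bound to a soluble SOSIP trimer, but run ELISAs before ordering much antigen. Some V2 antibodies need the closed trimer apex, while others only bind open Env or gp120.

Find out which strain raised them, then request small amounts of matching gp120 and SOSIP. BG505 SOSIP.664 is a reasonable default. Capture the trimer through a tag, since direct coating distorts it, and include PGT145 as a control. Book your EM facility now, too.

For the trimer binders:

- Get about 200 µg of trimer, which covers all five with repeats.
- Digest about 1 mg of each IgG with a Fab kit suited to its species and isotype, because whole IgG crosslinks trimers.
- Mix 10 to 15 µg of trimer with a sixfold molar excess of Fab, roughly equal masses, for an hour at room temperature.
- Dilute to about 0.02 mg/mL in TBS, apply 3 µL to a glow-discharged carbon grid, blot, and stain with 2% uranyl formate. Avoid phosphate, which precipitates the stain.
- Collect 20,000 or so particles for 2D classification, alongside a trimer-only control.

Apex antibodies often bind just one Fab per trimer, so don't mistake that for failure. If any bind only gp120, image them on that, adding a known Fab such as VRC01 for size and orientation. If those also neutralize better without the N156 glycan, an N156Q SOSIP is worth trying later, since its looser apex may let them bind.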